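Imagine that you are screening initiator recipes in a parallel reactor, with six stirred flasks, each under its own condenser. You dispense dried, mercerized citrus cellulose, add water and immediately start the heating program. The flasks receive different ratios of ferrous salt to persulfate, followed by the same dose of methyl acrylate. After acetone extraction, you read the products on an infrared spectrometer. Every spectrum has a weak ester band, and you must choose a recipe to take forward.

A quick reading would reject all six recipes, or crown a winner from noise. All the flasks share one handicap: the cellulose never had time to reswell. Drying probably shuts its pores, so even a good initiator may attach almost nothing. Those weak bands could simply be hemicellulose.

Put a waiting day into the program. For each 0.5 g of fiber, allow 24 hours of slow stirring in 100 mL of water at room temperature, and then react in that same water, inside the hood. This can turn negligible grafting into a near doubling of mass. Include equimolar iron and persulfate as your reference recipe. You may be tempted to blame scavenging by iron or oxygen, but less iron can do worse, and air is acceptable in a flask with a condenser.

Evidence across fibers and vessels is slim, so first use your six positions for soaked and unsoaked triplicates. Judge growth at 1735 cm⁻¹ against the starting fiber, and confirm it by extracted mass gain. Then you can rank recipes.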